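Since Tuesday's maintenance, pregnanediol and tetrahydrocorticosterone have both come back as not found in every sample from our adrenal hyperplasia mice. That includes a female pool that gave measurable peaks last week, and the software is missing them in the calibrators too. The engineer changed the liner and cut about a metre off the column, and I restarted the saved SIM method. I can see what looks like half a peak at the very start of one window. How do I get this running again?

Your peaks have almost certainly moved ahead of their SIM windows. A shorter column makes everything elute earlier, while the saved method still switches ions at the old times. That half peak is probably one of your compounds, and the failed calibrators rule out the mice.

1. Save a copy of the method and enter the new column length in the GC configuration, so the instrument calculates the flow correctly. If you use retention time locking, relock now, which may be all you need.
2. Inject a high calibrator in full scan, about m/z 70 to 700, with the same oven programme. Identify both analytes and the internal standards by their spectra, because neighbouring isomers share ions. Expect shifts from several seconds to around a minute.
3. Move every SIM group to the measured times, as the shift won't be uniform. Put the boundaries in empty baseline, ideally at least 0.3 minutes from a peak. Where it's crowded, include the ions in both adjacent groups.
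4. Update the expected retention times in the processing method too, or the software will keep reporting good peaks as not found.
5. Run a couple of matrix injections to condition the new liner, then a blank, fresh calibrators and the female pool. If the ion ratios pass and the pool matches last week within your usual limits, you're back in business.
6. Reinject everything run since Tuesday. Reprocessing can't recover ions that were never recorded, and half peaks can't be quantified. TMS derivatives deteriorate in punctured vials, so check an old extract against a fresh one first.

If the full scan shows weak, tailing or absent peaks, check for an air leak at m/z 28 and 32, then confirm the liner type and column insertion depth. If those are fine, derivatise a fresh standard with new reagent.

Once it's working, note the internal standard's retention time and check it with one calibrator after every trim, before committing a batch.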